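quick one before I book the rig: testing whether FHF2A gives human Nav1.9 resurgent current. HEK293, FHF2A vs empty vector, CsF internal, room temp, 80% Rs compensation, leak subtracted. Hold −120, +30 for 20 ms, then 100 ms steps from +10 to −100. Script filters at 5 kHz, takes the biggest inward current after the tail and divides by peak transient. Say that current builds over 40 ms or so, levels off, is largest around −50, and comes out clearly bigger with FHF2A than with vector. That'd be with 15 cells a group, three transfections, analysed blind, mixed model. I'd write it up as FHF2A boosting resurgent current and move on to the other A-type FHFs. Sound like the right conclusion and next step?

Resurgent current arises when channels blocked during depolarisation reopen on repolarisation, and it normally rises and then decays as they inactivate or close. The proposed current instead rises to a plateau. Nav1.9 gates slowly, so a 40 ms rise does not exclude resurgence, but a 100 ms sweep without decay does not establish it.

Several technical explanations are fairly weak. Series resistance errors should be modest with 80% compensation and the small currents typical of Nav1.9 in HEK293 cells. Residual linear leak would not build slowly and peak near −50 mV. Picking the largest inward value adds a noise bias, but cannot create a sustained waveform. Fluoride shifts Nav1.9 gating, although its presence in both groups means it would not produce the difference alone.

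The stronger concern is that Nav1.9 carries substantial persistent current around −50 mV, where activation and incomplete inactivation overlap. Channels inactivated at +30 mV can recover there and settle into that ordinary conducting state, giving exactly this rise and plateau without any unblocking. FHF2A could enlarge it by shifting availability or altering recovery. Dividing by the peak transient corrects for channel number, but not for a changed persistent fraction, and empty vector cannot supply the right background if FHF2A changes that background. The script would score either mechanism as resurgent, however reproducible the difference.

There is therefore a high risk of mislabelling persistent current, although an effect of FHF2A on gating would be credible. Before writing up or moving to other FHFs, the protocol should gain one paired comparison in every cell of both groups: steps to the same test voltages with and without the +30 mV prepulse, long enough for both traces to settle, roughly 500 ms or more. A prepulse-dependent excess that rises, decays and grows with FHF2A would support resurgence. If the traces simply converge on the same plateau without that hump, enhanced persistent current is the better reading.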